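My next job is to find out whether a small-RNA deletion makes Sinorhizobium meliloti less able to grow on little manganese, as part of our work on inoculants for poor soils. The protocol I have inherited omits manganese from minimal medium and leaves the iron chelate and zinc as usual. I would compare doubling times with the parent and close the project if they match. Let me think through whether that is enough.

Closing the project on matching doubling times could mean calling a useful gene dispensable. That mistake would be made with Staphylococcus aureus ΔrsaC, whose poor growth without manganese, iron and zinc is reversed by just 1 µM iron. I cannot assume a rhizobium does likewise, but my protocol would never show me if it did.

I need a base without those three metals. I will preculture both strains in it overnight, then dilute 1:100 into plain base, separate 1 µM additions of manganese, iron and zinc, and the inherited medium. Each mutant culture gets compared with the parent in the same condition.

If manganese rescues a defect that iron or the inherited medium also reduces, I will keep the candidate and continue without iron. Specificity would then need separate evidence: a worse defect in an importer-deficient background, judged against that parent under calprotectin in defined medium, and a stronger manganese-starvation reporter signal. If the defect persists in the inherited medium, I can use it for this strain.

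The project stays open until I have the iron-free comparison.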